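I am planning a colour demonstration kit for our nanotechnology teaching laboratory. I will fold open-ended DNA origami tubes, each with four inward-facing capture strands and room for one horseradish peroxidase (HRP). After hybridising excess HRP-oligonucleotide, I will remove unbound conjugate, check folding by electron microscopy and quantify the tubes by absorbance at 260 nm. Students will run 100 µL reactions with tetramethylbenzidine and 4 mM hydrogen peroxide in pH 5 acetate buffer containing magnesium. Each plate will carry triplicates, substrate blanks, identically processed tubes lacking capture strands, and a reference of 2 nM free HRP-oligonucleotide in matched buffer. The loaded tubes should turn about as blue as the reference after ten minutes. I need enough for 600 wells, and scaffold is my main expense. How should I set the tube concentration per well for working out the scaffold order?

Six hundred wells at 100 µL make 60 mL, so matching the reference with 2 nM tubes would take 120 pmol, or about 0.27 mg of a standard M13 scaffold before losses. That figure assumes each tube gives the colour of one free HRP conjugate, which none of my checks establishes.

Absorbance at 260 nm counts DNA, and microscopy shows folding. Neither tells me how many tubes hold an active enzyme. Four capture strands and excess conjugate should favour loading, but with room for only one HRP, any empty tubes pull the average below one.

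It is tempting to order extra to cover that, yet the enzyme may also work at a different rate once enclosed. It will sit among densely packed negative charges, which can alter local acidity and attract TMB, some of which is protonated at pH 5. That could raise activity considerably. DNA could also bind the substrate or its positively charged blue product and change the colour yield, while magnesium will partly screen these interactions. I cannot confidently predict even the direction of the net effect, and a severalfold error would mean pale wells or wasted scaffold.

Outright exclusion of substrate seems unlikely, because the ends are open and both substrates are small. The reference already accounts for the effects of conjugation and bulk buffer. Tubes without capture strands will reveal leftover conjugate or colour caused by the DNA itself. But those comparisons only help the budget if I make them before ordering.

I will therefore make one small batch by the final procedure and run triplicate twofold dilutions from 8 down to 0.125 nM against the 2 nM reference, with my planned controls. That needs only about 5 pmol of loaded tubes. I will read blue absorbance at 652 nm throughout the ten minutes, so that a shared plateau cannot pass for equal activity. The concentration that matches the reference will set the order, at 60 pmol of scaffold for each nanomolar required, divided by the fraction recovered in the pilot.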